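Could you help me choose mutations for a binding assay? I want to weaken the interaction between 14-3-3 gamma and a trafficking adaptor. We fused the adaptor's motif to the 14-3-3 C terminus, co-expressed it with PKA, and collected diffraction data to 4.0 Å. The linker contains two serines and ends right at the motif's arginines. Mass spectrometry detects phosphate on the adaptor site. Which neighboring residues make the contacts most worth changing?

Picking contacts from a copied consensus model could mislead you, because a phosphorylated linker serine may occupy the groove backwards. Detecting the intended phosphate does not establish what is bound.

First, trace peptide-free density from each nearby subunit's conserved C-terminal tryptophan, including symmetry mates, and count residues to the phosphate. A continuous path too short for your motif implicates the linker. Refine each candidate identically in both directions and compare omit maps. Reversal is thinly documented, so replace the linker serines with alanine and see whether the density changes. Choose mutations only once the assignment holds.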